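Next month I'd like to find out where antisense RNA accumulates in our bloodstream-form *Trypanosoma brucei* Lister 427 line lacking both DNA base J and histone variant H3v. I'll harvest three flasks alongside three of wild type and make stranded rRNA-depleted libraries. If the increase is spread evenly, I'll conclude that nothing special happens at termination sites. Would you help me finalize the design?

Depletion alone is a common choice, but it would hide the peaks you're asking about. In bloodstream Lister 427, this double mutant shows broad antisense increases in depleted libraries and peaks near termination sites in poly(A)-selected ones.

Divide each flask's DNase-treated RNA between both stranded preparations. Count antisense in 5 kb windows every 1 kb, normalize to reads per million mapped reads, and calculate mutant over wild type separately for each preparation. Plot both against transcription unit boundaries, scoring peaks apart from broad rises. Order twelve libraries.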